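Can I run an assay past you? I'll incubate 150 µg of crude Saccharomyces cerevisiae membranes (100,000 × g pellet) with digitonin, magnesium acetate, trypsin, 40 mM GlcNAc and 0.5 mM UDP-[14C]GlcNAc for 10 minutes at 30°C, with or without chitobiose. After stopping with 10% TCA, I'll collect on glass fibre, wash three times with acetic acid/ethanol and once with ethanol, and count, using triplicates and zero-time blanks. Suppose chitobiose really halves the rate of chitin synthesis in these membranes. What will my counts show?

Let's first see where the label can go. Besides chitin, UDP-GlcNAc feeds dolichol-linked sugars and GPI precursors. Those routes depend on scarce lipid acceptors, so we expect roughly picomoles, much of which the ethanol washes remove. Trypsin-activated chitin synthase, at roughly 1 to 3 nmol per minute per mg, should make about 1.5 to 4.5 nmol in our incubation. Zero-time blanks would miss enzymatic side products, but these would need to supply a fifth of the control signal just to move our result from 50% to 60%. They are more likely to supply a percent or so.

Next we check whether substrate runs out. Assuming a 50 µL reaction, we have 25 nmol and use roughly 6 to 18%. Even if the rate falls in direct proportion to substrate, the control slows only slightly more than the treated sample, giving a ratio of about 51 to 52%. Meanwhile, long chitin chains stay on the filter and unused nucleotide sugar washes through.

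We should therefore see blank-subtracted counts with chitobiose at about half those without it, faithfully reflecting the halved rate of chitin synthesis.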